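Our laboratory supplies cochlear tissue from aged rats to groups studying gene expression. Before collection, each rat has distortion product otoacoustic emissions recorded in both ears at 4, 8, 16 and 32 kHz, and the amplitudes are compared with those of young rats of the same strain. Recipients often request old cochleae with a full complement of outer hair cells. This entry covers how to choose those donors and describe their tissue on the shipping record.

A normal emission can come from an ear that has lost many outer hair cells. In aging mice, local losses of half or more can go unnoticed. The amount may differ in rats, so check it directly.

1. Fix one cochlea per donor, plus young and middle-aged references. Match the strain, because starting densities vary.
2. Prepare whole mounts with phalloidin and myosin VI labeling to distinguish hair cells from scars.
3. Survey the whole length, logging distances from the apex and covering every region requested. An intact base can accompany a depleted apex.
4. Score inner and outer cells separately in 100 micrometer stretches, since one type can outlast the other. Add stretches wherever gaps cluster.
5. Select donors on survival, calculated as 100 × donor density / young mean at that location. Recheck position and nearby fields when counts are low, but do not let good emissions overrule them.
6. State that counts came from the opposite ear, because ears can differ. Label uncounted donors, "Survival was not assessed, and extensive loss is possible."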